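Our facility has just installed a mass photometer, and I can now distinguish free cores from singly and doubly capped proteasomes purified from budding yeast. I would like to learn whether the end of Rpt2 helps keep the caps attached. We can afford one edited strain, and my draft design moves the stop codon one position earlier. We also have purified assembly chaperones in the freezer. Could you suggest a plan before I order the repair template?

Move the stop three codons earlier, removing Rpt2's entire HbYX docking motif. The cells will live and supply enough 26S. Then count capped particles from mutant and parent, in ATP and magnesium, with and without Nas6, a chaperone that dissociates weakly joined proteasomes. Match dilutions throughout.

Your draft risks a false negative. A one-residue truncation makes Rpt3 or Rpt5 vulnerable to Nas6, whereas Rpt2 requires the full deletion and still responds more modestly. That expectation comes mainly from qualitative gels, so verify your first counts on a native immunoblot.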